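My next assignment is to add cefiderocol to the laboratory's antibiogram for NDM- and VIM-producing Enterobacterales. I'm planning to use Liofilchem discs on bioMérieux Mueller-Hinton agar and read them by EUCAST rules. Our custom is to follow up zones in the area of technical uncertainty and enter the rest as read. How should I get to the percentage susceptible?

Following our custom could leave my figure about 30 percentage points below what commercial microdilution would give. With these materials, around three quarters of isolates below the uncertain range test susceptible in broth, and I'd be entering them all as resistant. So I'll put every resistant or uncertain isolate through iron-depleted microdilution, reading ≤2 mg/L as susceptible, subject to the current EUCAST table. Then I'll add those susceptible in broth to those clearly susceptible by disc, divide by everything tested, and state the method beside the percentage.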